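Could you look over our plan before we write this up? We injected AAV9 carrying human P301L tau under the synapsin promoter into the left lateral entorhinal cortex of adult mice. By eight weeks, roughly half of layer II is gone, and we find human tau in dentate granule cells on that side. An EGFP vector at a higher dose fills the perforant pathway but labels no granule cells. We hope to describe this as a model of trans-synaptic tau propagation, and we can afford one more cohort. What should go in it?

Granule cells can come to contain human tau by receiving the protein or by receiving the vector. AAV particles may travel along entorhinal axons and spill out as tau destroys the terminals, leaving granule cells to express the transgene. With so much of layer II gone, that is a leading explanation. Your EGFP mice offer no grounds for preferring propagation, since their terminals never broke down.

Start with a dose pilot to find an amount of tau vector that leaves the pathway whole. For each mouse, divide the left layer II count by the right and multiply by 100. Use zinc staining to judge lateral perforant terminals, as sprouting fibers can disguise their loss in a synaptophysin stain.

Build the cohort around mice given EGFP vector plus your present tau dose. Alongside them, run EGFP alone with the same total particles, your present tau dose alone, and the sparing dose alone. Keep AAV9, synapsin and eight weeks for all four.

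If EGFP reaches granule cells only in the co-injected mice, regard the spread as nonspecific and suspect escaped vector. If those mice degenerate and show tau but no EGFP downstream, even with antibody amplification, your interpretation is strengthened.

Next, ask whether granule cells are making tau. Hybridize sections for transgene RNA, and test isolated granule cells for vector genomes. Avoid hippocampal homogenates, which contain perforant axons. Tau in cells lacking both would support protein transfer. This check matters because vector release has been inferred indirectly, and uptake of leaked EGFP remains possible.

If you go on to test drugs, always pair granule cell counts with entorhinal survival. A merely protective compound could pass for a propagation blocker.

In the current draft, write that granule cells contained human tau following pathway degeneration and that your data cannot separate the two routes. Leave out any claim that EGFP excludes transduction.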